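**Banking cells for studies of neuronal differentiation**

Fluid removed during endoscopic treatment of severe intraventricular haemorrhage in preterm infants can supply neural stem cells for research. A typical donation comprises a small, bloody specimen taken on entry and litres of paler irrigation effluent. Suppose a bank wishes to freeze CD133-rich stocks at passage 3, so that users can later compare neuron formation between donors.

Such comparisons need consistent starting material. Found every stock solely on cerebrospinal fluid drawn before irrigation begins. Centrifuge it at 370 × g for 10 minutes and expand the pellet on Matrigel in neural stem cell medium. Including the effluent seems economical, but its cultures typically have less than half the CD133-positive proportion despite expansion. Variable mixing could therefore make collection differences look like donor differences. Because the supporting evidence is limited, a bank should initially culture the two fluids apart and compare CD133 within each donor at the same passage.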